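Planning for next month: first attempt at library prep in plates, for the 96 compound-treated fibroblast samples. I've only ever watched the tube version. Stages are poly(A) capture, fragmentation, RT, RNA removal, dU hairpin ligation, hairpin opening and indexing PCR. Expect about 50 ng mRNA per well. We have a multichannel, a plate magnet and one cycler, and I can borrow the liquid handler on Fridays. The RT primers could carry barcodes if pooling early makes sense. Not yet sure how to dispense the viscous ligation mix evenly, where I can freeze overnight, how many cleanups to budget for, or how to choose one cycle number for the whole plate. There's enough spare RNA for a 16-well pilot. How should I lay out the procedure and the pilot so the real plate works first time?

I'd barcode at RT, include UMIs, and pool into four sets of 24, leaving only four ligations and PCRs. This suits 3' expression counting with barcoded oligo(dT). For transcript coverage, use barcoded random primers.

1. Normalise inputs and randomise treatments, with vehicle controls in every pool.
2. Capture, fragment and reverse transcribe in one day. Stop RT with EDTA before pooling.
3. Pool, hydrolyse the RNA, neutralise and clean up, removing leftover primers thoroughly because they also ligate.
4. Dispense room-temperature ligation mix by slow reverse pipetting, allowing 20% excess, and mix well.
5. Clean up before USER and digest in fresh buffer, since Thermolabile USER II can leave most hairpins closed in a heat-inactivated T4 ligase and PEG mix. Clean up again to remove the cut adapter fragments.
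6. Run qPCR on a tenth of each pool. Choose a mid-exponential cycle number, subtracting about three cycles if amplifying the remainder in the same volume.
7. Index each pool and clean up.

Budget four cleanups per pool, plus one for dimers. Freeze at −20°C after any cDNA cleanup.

For the pilot, run two pools of eight on separate days, each with seven identical RNA aliquots and a blank, including edge wells. Split each purified ligation with and without USER, expecting earlier amplification with it. Sequence shallowly, looking for barcodes within twofold and nearly empty blanks.

Use the liquid handler only if you pilot on it, and keep half of each real cDNA pool as insurance.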